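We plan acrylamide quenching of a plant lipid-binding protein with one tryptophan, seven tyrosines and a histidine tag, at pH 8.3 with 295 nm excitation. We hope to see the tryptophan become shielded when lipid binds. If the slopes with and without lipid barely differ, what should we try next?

Your slopes depend on ratios of total brightness, and any unrelated glow in those totals can disguise a change. Adrenal cells with little calcium indicator show shrunken responses, probably because their own fluorescence dominates the baseline.

Your tyrosines might supply such a background. In some proteins they ionize near pH 8, and tyrosinate emits at 340-345 nm, like partly exposed tryptophan. Each slope would then average both emitters, and you could miss real shielding.

Since 295 nm also excites tyrosinate, test a tryptophan-free variant next, with and without lipid, matching concentration, pH and settings. If it is dark, analyse the slopes normally. If it emits, label the site with 7-azatryptophan, confirm that lipid still binds, and repeat the quenching with 310 nm excitation, reading near 380 nm.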